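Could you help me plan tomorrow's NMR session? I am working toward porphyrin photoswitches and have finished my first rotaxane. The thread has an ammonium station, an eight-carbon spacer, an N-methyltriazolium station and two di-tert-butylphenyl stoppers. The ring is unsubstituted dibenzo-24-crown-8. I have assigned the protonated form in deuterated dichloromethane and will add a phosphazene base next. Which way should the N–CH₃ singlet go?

Expect it to go upfield. A downfield move becomes the expectation when the crown carries a flexibly tethered porphyrin, which probably folds against the vacant triazolium and shields it until the ring shuttles. Your crown is unsubstituted, so there is no porphyrin shielding to lose, and ordinary shuttles are the right reference.

Record a starting spectrum, add base until deprotonation is complete, and follow the singlet upfield as the arriving crown shields it. Confirm the ring's new position from the triazolium C–H, which should move strongly downfield.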